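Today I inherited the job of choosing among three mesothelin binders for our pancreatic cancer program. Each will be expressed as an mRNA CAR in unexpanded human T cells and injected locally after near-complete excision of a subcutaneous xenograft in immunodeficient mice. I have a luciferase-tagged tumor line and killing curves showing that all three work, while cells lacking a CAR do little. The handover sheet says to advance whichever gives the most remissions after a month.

Would a useless binder score any worse? Possibly not, because unexpanded T cells alone can eradicate around 80–100% of such remnants within a month. I need to rank the binders before that background response develops. I will measure bioluminescence postoperatively and every other day through day 8, then judge each binder primarily on its log change relative to donor-matched mock cells. Expanding the cells for about five days may also lower the background. The evidence is sparse and comes from another tumor type, so I will first check when our controls start shrinking.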